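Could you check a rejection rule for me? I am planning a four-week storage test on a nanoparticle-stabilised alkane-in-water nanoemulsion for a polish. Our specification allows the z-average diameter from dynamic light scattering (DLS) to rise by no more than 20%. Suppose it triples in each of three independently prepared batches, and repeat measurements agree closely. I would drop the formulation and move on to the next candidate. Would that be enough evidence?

The usual approach is to judge storage by the z-average, and its flaw is that it can pass an emulsion that is changing. In n-dodecane emulsions stabilised by PGMA–PTFEMA copolymer nanoparticles, Ostwald ripening coarsens the droplets over weeks while the z-average hardly responds. Your formulation could conceivably share that weakness, so if you wanted to approve it on a steady reading, I would ask for fresh and aged size distributions from analytical centrifugation.

In the case you describe, however, the z-average triples reproducibly. That is a 200% rise against an allowance of 20%. The weakness concerns growth that goes undetected, and any further growth would only put these batches further from acceptable. Centrifugation would not alter the verdict.

Run the test as you planned. Use the same dilution, temperature and instrument settings on fresh and stored samples, and record the z-average and polydispersity of each batch beside the specification. If the diameter triples in all three, reject the formulation on the DLS evidence and start on the next candidate.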